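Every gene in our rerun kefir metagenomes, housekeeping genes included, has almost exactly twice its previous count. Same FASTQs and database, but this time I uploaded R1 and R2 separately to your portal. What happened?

Most likely each mate was counted as an independent read, whereas your first run counted each pair once or used only R1. Both mates come from one fragment and usually hit the same gene, so everything doubles.

I can't see your job settings, so compare the input totals and paired-end options in the two logs. If the mates were treated as single reads, resubmit them as one paired sample. If the total exceeds R1 plus R2, remove the duplicated upload.

Relative abundances and ratios to housekeeping genes should barely change. For count-based statistics such as DESeq2, use the original or corrected run, because double counting overstates precision.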